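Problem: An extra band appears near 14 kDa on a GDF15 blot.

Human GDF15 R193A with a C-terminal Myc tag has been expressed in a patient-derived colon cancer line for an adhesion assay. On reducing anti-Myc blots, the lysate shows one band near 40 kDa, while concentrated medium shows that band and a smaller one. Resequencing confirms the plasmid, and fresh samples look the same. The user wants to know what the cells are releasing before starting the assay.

Treat the small band as possible mature protein. Losing the canonical convertase site does not guarantee resistance in every host, because protease content differs. R193A curbs processing in SW480, yet Caco-2 still makes a mature-sized product from it. The evidence for that escape is narrow and the enzyme is unidentified, so work through these checks in your own cells.

1. Look along the whole precursor, including the mature region, for arginines with two residues between them. Folding may hide such motifs. The one at residues 209–212 is a proposed but untested alternative site.

2. Predict product sizes using 0.11 kDa per residue plus tags and glycans, and check which retain Myc. Cleavage at the second motif would remove 16 residues from the mature chain, less than 2 kDa, so band position is unlikely to identify the cut.

3. Express empty vector, tagged wild type and tagged mutant in your line and in SW480. Keep probing for the tag so that endogenous GDF15 is not counted.

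4. Base your verdict on medium. The clean lysate offers no reassurance, as colorectal lysates show almost only precursor even with wild type. Look for roughly 35–40 and 12–15 kDa, allowing for the tag. Keep samples reduced, since GDF15 otherwise runs as dimers.

5. Work out mature/(mature + precursor) for each lane and compare the mutant with wild type from the same line. The value can read high if precursor stays in the extracellular matrix.

6. Give separate cultures a convertase inhibitor or a metalloproteinase inhibitor and look for a shift toward precursor. To locate the cut, determine the fragment's N-terminus, or also mutate the second motif and verify that the double mutant is secreted.

7. Interpret adhesion as a precursor-only effect only once mature protein is negligible. If it remains, use another host or construct.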